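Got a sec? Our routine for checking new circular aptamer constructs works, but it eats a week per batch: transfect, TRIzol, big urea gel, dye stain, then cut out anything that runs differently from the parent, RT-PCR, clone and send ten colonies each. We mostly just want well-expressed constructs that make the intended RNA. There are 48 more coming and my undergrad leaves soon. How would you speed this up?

I'd drop routine cloning, screen for expression first, and sequence only the constructs you want to keep.

1. Transfect all 48 in 24-well plates, with parent and mock controls. If the aptamers are fluorogenic, rank them by flow cytometry at 48 hours against a cotransfected marker and drop the dim ones. Otherwise, take them all forward.
2. Put the TRIzol lysates through a direct-binding column or plate kit to skip precipitation.
3. Run urea minigels, which take about an hour, and stain as usual. Keep constructs with strong signal near the expected position, normalized to 5S, even if the band is somewhat shifted or a doublet. Small tRNA intron circles, at least, can run that way with an unchanged junction, possibly because of folding or base modification, so let the sequence decide. Shelve smeared or far-off ones unless you particularly need that design.
4. Do RT-PCR on total RNA from the best dozen with outward-facing primers, and Sanger sequence the products directly. Include normally migrating ones, since gels miss small junction errors. A second, offset primer pair covers the rest of the circle.
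5. Confirm the finalists with RNase R, and clone only when an important construct gives a mixed trace. If a finalist runs as a doublet, cut out and sequence each band, since a bulk trace can miss a minor product.

That should get all 48 through in one or two weeks. If you need sequence from every construct, or care about minor products, pool barcoded amplicons for Illumina sequencing instead.

Before your undergrad leaves, have them prep and sequence-verify the plasmids, then try the shortcut on a few known good and bad constructs.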